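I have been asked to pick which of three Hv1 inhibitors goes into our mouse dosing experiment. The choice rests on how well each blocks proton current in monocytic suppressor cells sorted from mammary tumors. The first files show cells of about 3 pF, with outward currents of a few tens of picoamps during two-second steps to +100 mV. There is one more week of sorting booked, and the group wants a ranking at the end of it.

A hasty ranking would rest on a few unrepresentative cells, because demanding large currents and near-Nernstian reversal rejects genuine recordings. Leak drags such tiny tails toward a reversal of zero. Long steps also seem to wear these cells out, though that is unquantified, so I will watch seal stability.

I will use buffered, impermeant-ion solutions, pH 6.2 inside and 7.4 outside. From −80 mV, I will ramp from −60 to +150 mV over two seconds, every 15 seconds. Each sweep gets its own line, I = aV + b, fitted over the linear, subthreshold stretch from −60 to −30 mV and subtracted throughout. I will average three stable readings near +145 mV.

A cell counts if leak and baseline are steady, current clearly exceeds subtraction error, and bath acidification reversibly shrinks it and raises its threshold. Last, 200 µM ClGBI should remove about three quarters.

I will rank by plateau I(drug)/I(baseline) at pH 7.4 against time-matched vehicle. Altered gating or internal pH could imitate block, so the winner needs steps and tails in transfected cells before dosing.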